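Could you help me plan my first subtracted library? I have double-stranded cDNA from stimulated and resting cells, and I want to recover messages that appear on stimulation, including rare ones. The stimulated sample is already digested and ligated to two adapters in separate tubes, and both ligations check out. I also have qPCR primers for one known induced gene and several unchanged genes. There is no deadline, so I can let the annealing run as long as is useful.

Your spare time will help, provided you pair a long first hybridization with a rise in polyethylene glycol (PEG) for the second.

Waiting evens out abundant and rare sequences and lets the driver capture more shared cDNA. It also brings annealing close to a standstill. Because your PCR templates form only when leftover strands from the two tubes find each other, simply waiting and then mixing can leave nothing to clone. That risk starts somewhere around 18 hours. More PEG effectively concentrates those strands so that they pair again.

Here is what I would do.

1. Put about 10 ng of each ligated sample in its own tube with 600 ng of resting-cell cDNA as driver. Use 5 µl of hybridization buffer with 5% PEG 6000–8000.
2. Cover with oil, heat to denature, and leave at 68 °C for roughly 45 hours.
3. Bring the two together without another melt, and take PEG up to 15%. This is the step you must not skip. For volume V and a stock of S percent, add V × (15 − 5)/(S − 15). Your 10 µl would need about 3.3 µl of 45% stock.
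4. Give the mixture 24 more hours, then dilute it, fill in the ends and carry out nested suppression PCR.

Should you have to keep one buffer throughout, shorten step 2 to around 8 hours. You will get less enrichment, but are much likelier to get product.

The exact hours have little testing behind them, so run a pilot at perhaps 8, 18 and 45 hours, each with and without added PEG. Wherever product appears, use your primers to compare it with the input. Your induced gene should climb, and the unchanged genes, both abundant and rare, should approach a common low level without disappearing. Take the strongest enrichment that amplifies consistently. Genes that rise only modestly will probably benefit less than those switched on from nothing.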